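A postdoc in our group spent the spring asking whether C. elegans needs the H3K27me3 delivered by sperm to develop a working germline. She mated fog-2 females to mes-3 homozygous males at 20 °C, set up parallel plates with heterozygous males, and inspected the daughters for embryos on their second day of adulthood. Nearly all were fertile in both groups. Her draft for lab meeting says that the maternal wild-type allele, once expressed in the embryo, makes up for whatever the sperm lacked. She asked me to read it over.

The usual way to stop selfing is to take a handy feminizing mutation and work at a standard temperature, but here that can produce a false negative. Sterility from unmarked sperm reportedly requires mothers that are both mes-3/+ and homozygous for fem-2(ts). Her mothers were neither. With the sensitized mothers, roughly nine in ten homozygous offspring and seven in ten heterozygotes should be sterile, so a functional zygotic copy protects only modestly. Maternal background and temperature deserve suspicion first.

I recommend running this cross beside hers.

1. Build mes-3(bn35)/hT2-GFP; fem-2(b245ts), keep it at 15 °C, and draw both parents from it.
2. A generation before mating, move L4 hermaphrodites to 24 °C. Pick their GFP-positive, feminized daughters as mothers, and confirm that they make no self-progeny.
3. Grow the fathers at 15 °C. GFP-negative sons of heterozygous mothers supply unmarked sperm, and their GFP-positive brothers supply marked sperm. No second homozygous generation is needed.
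4. Mate at 15 °C and leave the offspring there throughout development. Warmer rearing cannot be assumed to strengthen the effect.
5. Score adult hermaphrodites for sterility in at least three independent experiments. Compare the two kinds of father within GFP-negative offspring and, separately, within GFP-positive offspring.

She should see high sterility from unmarked sperm and low sterility in controls before altering anything. She can then change the feminizing mutation and the rearing temperature one at a time, keeping the mothers' temperature history fixed. That check matters because the background requirement was reported without comparative data and has no known mechanism. For now, fog-2 is unvalidated, and 15 °C is simply the condition known to work.

Her revised conclusion should name the maternal genotype and temperatures. Even strong sterility would establish a need for the mark only in sensitized animals.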